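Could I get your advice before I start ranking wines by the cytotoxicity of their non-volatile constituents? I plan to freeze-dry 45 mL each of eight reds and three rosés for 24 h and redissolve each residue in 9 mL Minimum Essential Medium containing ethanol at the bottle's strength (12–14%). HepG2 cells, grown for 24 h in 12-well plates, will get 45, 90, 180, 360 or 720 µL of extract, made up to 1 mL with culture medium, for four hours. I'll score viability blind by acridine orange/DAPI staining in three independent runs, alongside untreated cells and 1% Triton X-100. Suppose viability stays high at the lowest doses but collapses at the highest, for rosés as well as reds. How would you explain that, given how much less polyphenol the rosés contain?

Your extracts carry 12–14% ethanol, so its concentration rises with the dose. At 13%, the five doses give roughly 0.6, 1.2, 2.3, 4.7 and 9.4% in the well. HepG2 cells should tolerate the lowest two for four hours, but 9.4% is about 1.6 M, enough to kill many of them by itself. Reds and rosés get the same amount, which would explain a shared collapse regardless of polyphenol content. Neither untreated cells nor Triton would reveal that.

The top dose also contains wine solids at 3.6 times bottle strength. Rosés have at least as much acid as reds, and that much would overwhelm the medium's buffer, so removing ethanol alone may not rescue the cells.

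I wouldn't read the collapse as evidence of potent rosé polyphenols, or rank the wines from it. Redissolve the residues without ethanol, adjust the pH, and include osmolality-matched controls. If you must keep the ethanol, hold it constant at about 0.5% or less, with a matching vehicle control. Then rank the wines on whatever toxicity remains.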